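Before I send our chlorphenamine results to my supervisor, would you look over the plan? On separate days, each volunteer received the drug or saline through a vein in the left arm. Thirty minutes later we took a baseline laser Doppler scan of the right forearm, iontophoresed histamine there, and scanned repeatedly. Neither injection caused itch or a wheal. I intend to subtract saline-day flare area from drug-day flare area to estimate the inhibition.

Your subtraction is appropriate. It would fall short if you had placed the pretreatment in the dermis under the histamine chamber. In that arrangement, even 100 µl of saline can leave about 3 cm² of raised perfusion, and a milligram of a drug like furosemide about twice as much, with no itch or wheal to warn you. Experience is inconsistent across labs, so anyone using that route should verify it with unchallenged sites. Your injections went into a vein in the opposite arm, leaving the imaged skin unpunctured.

Go ahead and threshold each day's images at that day's baseline pixel mean plus two standard deviations. Multiply the number of contiguous pixels above threshold around the chamber by the pixel area. Average over the same time window on both days, then take drug minus saline for each volunteer. Give the mean paired difference and its confidence interval, taking treatment order into account, and present itch and wheal separately. You can read a clearly smaller area on the drug day as inhibition of the histamine flare.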